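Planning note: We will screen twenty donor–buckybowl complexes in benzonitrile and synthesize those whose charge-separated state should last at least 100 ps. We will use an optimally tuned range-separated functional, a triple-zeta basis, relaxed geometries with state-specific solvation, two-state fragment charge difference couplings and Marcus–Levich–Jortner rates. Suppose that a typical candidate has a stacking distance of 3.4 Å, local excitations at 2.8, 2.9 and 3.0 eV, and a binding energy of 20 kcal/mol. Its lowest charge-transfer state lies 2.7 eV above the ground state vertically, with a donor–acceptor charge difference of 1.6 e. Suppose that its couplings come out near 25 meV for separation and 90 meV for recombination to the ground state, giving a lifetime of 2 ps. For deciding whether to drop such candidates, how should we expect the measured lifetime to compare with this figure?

To reach 100 ps, your rate would have to be too fast by 100/2 = 50 times, so the issue is whether any error could be that large.

The basis set is an unlikely source, and tuning and state-specific solvation address the grossest energy errors. Escape of the ions could prolong the lifetime, but would hardly compete with a true 2 ps decay in a tightly bound stack. Omitted decay channels would shorten it.

The coupling is more doubtful. Complete one-electron transfer gives a charge difference of 2 e, so 1.6 e suggests about 1 − 1.6/2 = 20% admixture of other character. Three local excitations lie only 0.1 to 0.3 eV away and are the likely source. A two-state treatment of the ground and charge-transfer states cannot remove that admixture, which may inflate the 90 meV coupling, although results on this effect differ between labs. In benzonitrile, the relaxed ion pair should drop away from those excitations and become purer.

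Since the rate scales as coupling squared, this error alone would rescue the candidate only at 90/√50 ≈ 13 meV. That is a large correction for a 3.4 Å contact. An assumed threefold reduction would give 2 × 3² = 18 ps.

However, recombination should lie in the inverted region, where the rate is also very sensitive to the gap and reorganization energy. Assuming a fivefold slowing per additional 0.2 eV of gap, an ordinary 0.2 eV underestimate would turn 18 ps into 18 × 5 = 90 ps, while the opposite error would give 18/5 ≈ 4 ps. Plausible errors thus span clear failure to roughly your threshold, so the figure cannot settle rejection.

I expect the measured lifetime to be longer than 2 ps, plausibly by tenfold or more. I am moderately confident of the direction, but cannot say that it will reach 100 ps. Keep these candidates until you have recomputed their couplings at the relaxed, solvated charge-transfer geometry with a multistate treatment that includes the local excitations.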